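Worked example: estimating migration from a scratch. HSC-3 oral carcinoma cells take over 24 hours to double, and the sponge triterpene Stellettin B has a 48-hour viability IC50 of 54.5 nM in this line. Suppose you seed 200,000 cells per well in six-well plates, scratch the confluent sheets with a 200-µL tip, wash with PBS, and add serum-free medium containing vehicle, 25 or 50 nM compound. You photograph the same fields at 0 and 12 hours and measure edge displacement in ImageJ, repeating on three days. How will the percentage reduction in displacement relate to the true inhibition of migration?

Let's start with the cells at the wound edge and ask what can happen to them. The PBS wash removes those loosened by the tip. The rest can crawl into the gap, divide, or die and detach, and ImageJ records only the net position of the edge. Because we subtract the starting position in the same field, initial scratch width largely drops out.

Could division supply much of the advance? With a doubling time above 24 hours, even freely growing cells would increase by less than about 40% in 12 hours. Ours are confluent and without serum, so we expect considerably less, and most daughters stay within the sheet behind the edge. For growth arrest alone to mimic, say, a halving of displacement, division would have to drive half the control advance. That is implausible over this interval, when edge cells move mainly by spreading and crawling.

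Could we instead be losing cells? The 50 nM dose is close to the viability IC50, but that figure reflects 48 hours of accumulated growth suppression and death. If the effect built up steadily, we would have a rough shortfall of 15% at 12 hours, much of it from divisions that our controls are scarcely making anyway. Removing serum could raise the free concentration of this lipophilic compound, so the estimate is loose. Still, death would have to thin the sheet or pull back its edge within 12 hours to dominate, and we would see that as rounding, holes and detachment in the photographs we already take.

We therefore expect the percentage reduction, calculated as 100 × (1 − treated displacement/vehicle displacement), to approximate the true inhibition of collective migration. Growth suppression and death may inflate it slightly, more at 50 than at 25 nM, but with intact sheets we can read it as reduced migration.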